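Messenger RNA for the chromatin enzyme NSD1 is nearly undetectable in HepG2 cells. A knockdown has almost nothing to remove, so it will probably change little, and the enzyme may be wrongly judged redundant on that evidence.

Conversely, Bacillus subtilis WB800N has remnants of old vectors in its chromosome, so untouched cells can test positive for a plasmid backbone. Both stocks resemble successfully treated material before treatment, leaving the usual test unable to distinguish the two.

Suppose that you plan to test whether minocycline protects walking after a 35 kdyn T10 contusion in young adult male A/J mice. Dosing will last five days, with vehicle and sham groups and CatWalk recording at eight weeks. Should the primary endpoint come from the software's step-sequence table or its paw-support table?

These mice also look treated beforehand. Uninjured A/J animals lack regular stepping much as HepG2 lacks its enzyme, scoring near 50% on regularity index, and their abnormal print positions mimic injury as the vector remnants mimic a plasmid. This probably hides mild contusion, so a protective drug could appear useless. Changing stocks is unnecessary, because the A/J deficit shows in paw support.

1. Make girdle support (percentage of time on only both forepaws or only both hindpaws) primary, and four-paw support secondary.
2. Confirm sham–injured separation in a local pilot, since the evidence is narrow.
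3. Average at least three uninterrupted crossings per mouse.
4. Compare concurrent A/J groups with two-sided tests, checking speed adjustment and agreement with Basso scores.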